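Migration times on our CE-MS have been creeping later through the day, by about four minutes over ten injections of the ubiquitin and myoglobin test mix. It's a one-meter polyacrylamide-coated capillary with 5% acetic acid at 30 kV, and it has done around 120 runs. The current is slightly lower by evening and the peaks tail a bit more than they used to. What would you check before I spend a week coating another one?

Change the background electrolyte first. Later migration with falling current fits electrolyte or inlet vial changes over the day, while the extra tailing suggests some adsorbed protein. Neither necessarily means the coating is finished.

Replace the inlet vial and sheath liquid with fresh solutions, flush with 5% acetic acid for 15 to 20 minutes, and run a fresh test mix. If the current and times return to morning values, change the vial every three or four runs and flush several capillary volumes between injections. Check that the liquid levels match and that the room isn't cooling toward evening, since mobility changes about 2% per degree.

If the current recovers but tailing persists, suspect protein on the wall. Try a longer flush, then 30 to 50% acetonitrile in dilute acetic acid, re-equilibrate and inject less. Avoid sodium hydroxide, which damages the coating.

If the current stays low, look for a partial blockage or bubble by comparing flow at a fixed pressure with its usual value. Inspect both ends and the emitter, and trim a few millimeters off the inlet if needed.

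I'd recoat only if tailing and drift persist with fresh solutions, normal flow and a cleaned capillary, especially if they no longer reset overnight. That is plausible after 120 runs, so if it comes to that, coat two or three together.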